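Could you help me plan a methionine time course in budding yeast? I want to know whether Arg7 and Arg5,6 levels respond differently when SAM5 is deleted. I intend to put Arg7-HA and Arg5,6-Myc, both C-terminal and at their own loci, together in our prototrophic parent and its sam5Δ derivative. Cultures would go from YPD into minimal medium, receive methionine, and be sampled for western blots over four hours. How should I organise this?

Test growth first. In at least one background, tagging both Arg7 and Arg5,6 makes sam5Δ cells require arginine, although either tag alone is tolerated. Your blots could therefore track starvation. The failing pair depends on genotype: with SAM5 intact, it is Arg2 plus Arg5,6.

For each genotype, wash two independent, verified double-tagged isolates, both single-tagged strains and untagged cells. Spot tenfold dilutions on minimal agar with and without 1 mm-deep pooling of liquid avoided, using 1 mM arginine as the only difference between plates. If both isolates match their controls, start the time course. If either lags without arginine, run it in parallel single-tagged cultures.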